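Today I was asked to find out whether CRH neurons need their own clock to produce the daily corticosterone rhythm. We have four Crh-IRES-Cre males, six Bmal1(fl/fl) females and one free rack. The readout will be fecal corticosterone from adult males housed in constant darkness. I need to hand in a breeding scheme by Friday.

The obvious choice is keeping Cre heterozygous. But one copy leaves BMAL1 in paraventricular CRH neurons and the rhythm intact, so I would wrongly call their clock dispensable. I will breed to Crh(Cre/+); Bmal1(fl/fl), intercross, and use the quarter that are Crh(Cre/Cre) as knockouts, genotyping both Crh alleles. To catch side effects of the knock-in, I will also raise Crh(Cre/Cre); Bmal1(+/+) controls. The evidence is thin and labs' results are mixed, so before expanding the colony I will co-stain CRH and BMAL1 in floxed mice with one and two copies.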